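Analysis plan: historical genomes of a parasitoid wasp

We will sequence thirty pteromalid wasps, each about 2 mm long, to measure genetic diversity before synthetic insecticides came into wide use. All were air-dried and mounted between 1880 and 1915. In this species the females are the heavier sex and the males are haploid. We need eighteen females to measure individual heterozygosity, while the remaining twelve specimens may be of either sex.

Selection. The twelve open places will go to males. Choosing by bulk would assume that starting tissue limits quality, whereas preservation seems more important in minute dried insects. Heavier bodies may stay wet and degrade for longer, and insects of only about a milligram can yield good genomes after a century.

Reserve. Expected weak libraries equal the female count times the female weak fraction, plus the same product for males. Planning values of one third to one half for females and one tenth for males give six to nine females and about one male. Most contingency reads will therefore be held for females.

Pilot. This expectation comes from limited evidence in Drosophila, reports from other laboratories conflict, and wasps may differ. We will sequence every library lightly, compare insert length, mapped fraction and duplication between sexes within each collection, and reallocate accordingly.

Weak genomes. Those under 10× depth or 80% breadth will receive more reads if unique molecules remain. Any still below threshold will contribute one allele per site, the most frequent base, and will be omitted from heterozygosity estimates.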